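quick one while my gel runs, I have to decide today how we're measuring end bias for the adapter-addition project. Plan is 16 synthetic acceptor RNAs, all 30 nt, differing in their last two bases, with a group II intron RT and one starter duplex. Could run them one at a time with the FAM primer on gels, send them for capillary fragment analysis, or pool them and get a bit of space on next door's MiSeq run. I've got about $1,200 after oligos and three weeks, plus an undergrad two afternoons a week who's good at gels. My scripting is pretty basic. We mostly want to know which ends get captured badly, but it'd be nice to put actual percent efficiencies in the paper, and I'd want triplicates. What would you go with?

Go with gels. Forty-eight reactions plus controls suits your undergrad, budget and deadline, and gives percent efficiencies without scripting.

1. Match your real protocol, or start with 50 nM starter duplex, 100 nM acceptor and 500 nM RT in 10 µL at 60°C for a thermostable enzyme. Preincubate for 30 minutes at room temperature, then start with 1 mM each dNTP.
2. In week one, run a 1 to 30 minute time course on a few different ends. Pick a time before the best one plateaus, since endpoints can hide bias.
3. Stop with EDTA, heat with NaOH to remove RNA and bound enzyme, neutralize, and run on 10 to 12% urea gels.
4. Run each replicate set on a separate day, with a no-acceptor control and the same reference acceptor on every gel.
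5. From unsaturated scans, divide switched product, including multiple switches, by total lane signal. Report this as percent of primer converted, an upper bound on acceptor capture.

The RT can also jump onto starter RNA, even when it's 3′-blocked, making poor ends look better. If the no-acceptor lane shows product-sized bands, subtract them as an approximate correction. For firmer percentages, sequence those size regions from a good and a poor acceptor's reactions and count only the acceptor-containing share.

Check your starter's overhang today. It pairs with the acceptor's last base, so a single fixed base will dominate the ranking. Use an equimolar N overhang unless that preference is what you're testing.

Capillary analysis is a good fallback if gel time runs short. MiSeq is better for hundreds of ends or competition between them, but gives relative abundances with added ligation and PCR bias.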